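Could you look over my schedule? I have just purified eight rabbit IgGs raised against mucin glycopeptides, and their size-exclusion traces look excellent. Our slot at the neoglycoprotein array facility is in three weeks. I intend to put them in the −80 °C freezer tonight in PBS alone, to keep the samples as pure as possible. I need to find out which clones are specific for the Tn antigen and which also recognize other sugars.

Add a stabilizer tonight, because IgG frozen in PBS alone can gain convincing false cross-reactivities while its size-exclusion trace stays normal. Measure concentration, keep some unfrozen for reference, then mix nine volumes of antibody with one of 10% bovine serum albumin. If you need later labeling or absorbance readings, use 0.2 M trehalose instead. Freeze single-use aliquots. Judge quality on the slide, alongside an identically treated antibody against a protein. Binding to artifact-prone spots, such as dinitrophenylated albumin or Kdo trisaccharide, calls for retesting fresh material before you declare any clone cross-reactive.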